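When does evidence of progress count as evidence of success? Stalled malaria parasites can display many separate DNA spots, which I would have called finished nuclei. Yet several spots may sit within one undivided nucleus, and it takes an image of the surrounding envelope to decide.

In berberine production, heating removes most of the precursor while much of the product has still to form, probably from slow intermediates. Precursor loss exaggerates the early yield. The mechanisms are unrelated, but each readout stops short of the thing being claimed.

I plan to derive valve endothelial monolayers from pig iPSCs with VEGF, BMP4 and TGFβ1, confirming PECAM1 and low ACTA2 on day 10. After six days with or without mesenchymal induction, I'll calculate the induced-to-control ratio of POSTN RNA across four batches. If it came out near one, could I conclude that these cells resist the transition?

My stain stops short as well. Like the spots or the missing precursor, it records progress, whereas my claim needs lasting endothelium in the denominator. Human cells specified this way can look convincing and then convert on their own, probably prompted by BMP4 and TGFβ1. If pig cells do too, I could call them resistant when both groups had changed.

Human results differ among labs, and for pig I have only grounds to check. I'll compare each day-16 group with day-10 cells for POSTN, PECAM1 and nuclear NFATC1. I'll also try the human remedy, 100 ng/mL VEGF alone in E6 for specification and controls, measuring yield because it may not transfer. I can argue for resistance only if both groups remain endothelial under a demonstrably active inducer.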